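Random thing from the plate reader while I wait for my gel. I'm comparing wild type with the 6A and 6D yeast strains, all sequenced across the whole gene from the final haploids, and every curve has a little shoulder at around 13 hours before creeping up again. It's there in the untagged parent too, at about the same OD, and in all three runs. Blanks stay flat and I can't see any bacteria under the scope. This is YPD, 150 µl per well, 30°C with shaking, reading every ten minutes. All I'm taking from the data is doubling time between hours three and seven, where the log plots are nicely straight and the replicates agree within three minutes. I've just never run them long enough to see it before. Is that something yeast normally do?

Yes, that's normal, and it's almost certainly the diauxic shift. Yeast in YPD first ferment the glucose, then pause while they switch on the machinery for respiring the ethanol they've made. Growth on ethanol is much slower, especially with the limited aeration in a well, so you get a shoulder followed by a creep upwards. Seeing it at the same OD in every strain fits nicely, since they all start with the same amount of glucose and run out at about the same density.

Your doubling times are unaffected, because hours three to seven are well before the shift. With straight log plots and replicates within three minutes, I'd carry on exactly as you are. If you ever change the starting density or add a slower strain, just fit over the same blank-subtracted OD range, as the exponential stretch will fall at different hours.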